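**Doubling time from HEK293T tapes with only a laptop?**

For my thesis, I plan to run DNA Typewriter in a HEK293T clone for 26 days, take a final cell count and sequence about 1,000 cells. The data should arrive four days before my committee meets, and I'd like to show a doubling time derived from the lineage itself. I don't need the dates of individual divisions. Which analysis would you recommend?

**Accepted answer:** Rescale a UPGMA tree. Joint inference of topology and times in SciPhy is the first choice, but it needs about two weeks for that many cells.

Calculate distances that respect edit order, run UPGMA and multiply every branch by 26 divided by the root height. If the root height were 8, for example, the multiplier would be 3.25. Then fit a constant-rate birth-death-sampling model while keeping those times unchanged. In this system, the resulting growth rate is just a little higher than the joint one.

Don't try to improve the tree by letting SciPhy refit its dates on the same topology. It sounds more rigorous, but it more than doubles HEK293T growth, so your doubling time would be less than half what it should be.

Also let the sampling fraction be estimated, because locking it to sequenced cells over counted cells drags constant-rate growth down.

Subtract death from birth to get r. Make sure that exp(26r) is near your count and that ln(2)/r is realistic for HEK293T, then show the committee that doubling time.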